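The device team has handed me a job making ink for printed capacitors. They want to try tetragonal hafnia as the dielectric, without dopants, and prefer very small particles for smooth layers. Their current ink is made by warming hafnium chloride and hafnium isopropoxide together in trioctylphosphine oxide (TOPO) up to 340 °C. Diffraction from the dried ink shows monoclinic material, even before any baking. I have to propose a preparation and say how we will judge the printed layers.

The customary route warms all the ingredients together and limits the peak temperature, but that gives monoclinic rods, apparently because they start growing during the warm-up. I will have the solvent hot first.

Since the team wants small particles, I will bring 10 g of degassed TOPO to 390 °C under argon. Adding at 340 °C also gives tetragonal dots, but 390 °C makes them slightly smaller without losing the phase. I will premix 2 mmol of each precursor in the glovebox, then empty the dry powder into the rapidly stirred solvent in one go under counterflowing argon. I need a shield and hood venting for the burst of flammable, corrosive vapor. I will try a two-hour hold, sampling along the way, and wash with acetone after cooling to around 80 °C.

Before printing, I will check for rounded dots by gentle TEM imaging and confirm the phase by diffraction. Whether it survives film processing is untested, so I will repeat the diffraction after stripping the ligands and again after annealing.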